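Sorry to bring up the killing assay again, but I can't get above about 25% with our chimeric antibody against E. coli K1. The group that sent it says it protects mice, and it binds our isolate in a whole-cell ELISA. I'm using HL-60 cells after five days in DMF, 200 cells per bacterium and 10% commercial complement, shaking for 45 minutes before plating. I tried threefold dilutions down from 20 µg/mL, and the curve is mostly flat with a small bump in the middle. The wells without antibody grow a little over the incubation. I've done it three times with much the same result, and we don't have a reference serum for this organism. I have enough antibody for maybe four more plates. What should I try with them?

My best bet is that complement is limiting, since K1 capsule resists its deposition. The bump could be a prozone, but only trust it if it recurs at the same concentration. Slight growth without antibody is normal.

1. Use the first plate to compare your complement with a fresh lot of baby rabbit complement at 10 and 20%, using HL-60s and fresh human neutrophils. Try 0.2, 2 and 20 µg/mL antibody, with no-antibody, no-cell and heat-inactivated complement controls. Rescue by neutrophils alone implicates the HL-60s, which should be mostly CD35 positive and CD71 low.

2. Take the best condition and run a wider titration, down to about 1 ng/mL, at 45 and 90 minutes. Preopsonize for 15 to 30 minutes, and use about 1,000 CFU and 400 cells per bacterium.

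3. Compare your isolate with the senders' challenge strain, both grown to log phase at 37°C. Check binding to live bacteria by flow, because ELISA coating can expose epitopes that the capsule normally hides.

4. Save the last plate to confirm whatever worked.

Ask the senders now for their strain, protocol and a positive control, such as the parent antibody. Calculate killing against matched no-antibody wells at the endpoint, since using the input count understates it. If everything stays flat, use any remainder in fresh hirudin-anticoagulated blood, as mouse protection doesn't guarantee HL-60 killing. You could also give a few neutrophil wells fresh mouse serum, starting at 2.5% with its own heat-inactivated control. A human IgG1 Fc can work better with mouse complement than with human, though that may not carry over to K1 killing.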